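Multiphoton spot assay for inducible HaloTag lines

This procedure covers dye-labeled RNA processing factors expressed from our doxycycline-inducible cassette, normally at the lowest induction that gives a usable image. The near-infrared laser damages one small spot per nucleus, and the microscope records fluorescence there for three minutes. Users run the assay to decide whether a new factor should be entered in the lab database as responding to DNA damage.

1. Prepare both minimal induction and a level two to four times brighter, recording brightness before damage. At minimal induction, normal RNA processing may occupy almost every molecule, leaving too few to form a visible spot.

2. Pretreat separate minimally induced wells with vehicle, 50 μM DRB or 100 nM spliceostatin A. Stopping transcription or splicing can release protein and uncover a response.

3. Limit pretreatment to about one hour, since a full day can deplete repair proteins.

4. Acquire immediately, because accumulation may be brief. Run labeled HaloTag alone to exclude recruitment of the tag.

5. Subtract background and calculate (spot/initial spot)/(nucleus/initial nucleus), which corrects for overall fading. Score departures above or below one against undamaged regions, since inhibitors can also strengthen exclusion.

6. If higher induction and both drugs reveal accumulation, photobleach undamaged nuclei. Faster recovery after treatment supports release, an explanation with narrow evidence that needs checking for each factor.

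7. Enter each condition separately. A blank at minimal induction does not rule out binding, and an induced spot does not establish endogenous behavior.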